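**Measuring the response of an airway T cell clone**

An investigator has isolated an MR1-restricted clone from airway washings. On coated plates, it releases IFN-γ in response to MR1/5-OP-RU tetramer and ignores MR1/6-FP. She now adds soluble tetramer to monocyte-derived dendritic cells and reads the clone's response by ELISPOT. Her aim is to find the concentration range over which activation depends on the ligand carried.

Most people would first titrate the agonist and represent 6-FP as a flat baseline. This can overstate specificity, because with dendritic cells the control may turn upward at the highest doses. Coated plates test direct recognition, whereas presenting cells take up tetramer and can load its cargo onto their own MR1.

Instead, give both tetramers identical dilution series in the full coculture, starting well below 0.1 pM. Plot each against a background of dendritic cells and T cells without reagent. Work where the agonist response is clear but unsaturated and the control has not left background.

Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), with slope h, expecting an agonist EC50 around 0.2–1 pM. If the control rises without a plateau, report where the rise begins. Examine it with coated reagent, omission of dendritic cells, and anti-MR1 versus isotype across doses.

The upturn rests on evidence from one clone and remains unexplained. Measure it for each new clone, and do not take it as proof that 6-FP is an agonist.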